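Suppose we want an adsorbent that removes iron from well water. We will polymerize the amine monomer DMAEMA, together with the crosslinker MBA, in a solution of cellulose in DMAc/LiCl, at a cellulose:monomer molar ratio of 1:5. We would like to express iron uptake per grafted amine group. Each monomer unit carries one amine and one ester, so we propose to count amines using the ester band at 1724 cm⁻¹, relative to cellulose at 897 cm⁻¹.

Now, whose esters are we counting? In this mixture, most of that signal belongs to separate PDMAEMA microgel particles. Pour everything into water and they come down with the cellulose, and washing leaves them there. Your band ratio is then an order of magnitude or more above that of particle-free material.

So we separate first. Bring a sample to five times its volume with DMAc/LiCl. Give it ten minutes in the centrifuge at 1,448 × g. Send the supernatant through a 10–16 µm sinter. Then precipitate the filtrate in water, wash, dry and measure, using known blends to convert the ratio into polymer content.

Have we now counted grafts? Perhaps, although attachment has yet to be demonstrated. A blank of cellulose solution mixed with separately made polymer gives us an idea of what slips through.

Notice also that the numerator must match the denominator. You cannot divide iron captured by the whole composite by amines in the separated fraction. We will therefore measure both on the separated solid, and report iron uptake per retained amine.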